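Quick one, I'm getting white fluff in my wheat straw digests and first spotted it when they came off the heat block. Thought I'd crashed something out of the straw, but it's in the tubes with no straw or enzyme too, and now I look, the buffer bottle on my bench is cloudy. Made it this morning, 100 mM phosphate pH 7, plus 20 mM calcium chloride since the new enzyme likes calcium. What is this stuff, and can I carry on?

It's almost certainly calcium phosphate, which precipitates readily at those concentrations at pH 7, especially when warm. I'd restart, because you've lost most of the free calcium, the pH may have dropped, and the solid can bind enzyme. Filtering won't restore the calcium.

- Use 50 mM MOPS or HEPES, adjusted to pH 7 at your digestion temperature. Acetate is good if the enzyme prefers about pH 5.
- Add 1 to 5 mM calcium chloride, which is usually plenty unless the supplier specifies more. Avoid citrate and EDTA, which bind it.
- Warm a little fresh buffer first to check that it stays clear, and use fresh straw to avoid phosphate carryover.

If today's samples are irreplaceable, spin them and keep the supernatants for a qualitative look.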